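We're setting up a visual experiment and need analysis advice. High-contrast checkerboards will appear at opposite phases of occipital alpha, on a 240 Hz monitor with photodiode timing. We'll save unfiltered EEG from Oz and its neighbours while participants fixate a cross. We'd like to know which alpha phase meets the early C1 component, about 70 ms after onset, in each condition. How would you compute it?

You want a reading taken shortly before much larger deflections arrive. Filters that avoid delay do so by borrowing from the future, so those deflections can enter the reading and make different starting states look similar.

In your case the visual P1 and N1 follow closely on C1. A standard zero-phase analysis might pull the conditions together, leaving you to think that the manipulation had failed.

With loud sounds and strong frontal alpha, opposite onset phases can appear just 40° or so apart 60 ms later, versus about 170° causally, probably owing to backward spread of the evoked response. Being right at onset doesn't rule this out, nor does the collapse indicate faulty triggering. Its size with checkerboards needs checking.

Use the endpoint-corrected Hilbert transform on raw windows that finish at each person's C1, with a causal band-pass from 0.75 to 1.25 times their alpha frequency. Evaluate the trigger on windows finishing at onset. Also collect blank triggered trials, add the average response to randomly timed checkerboards, and analyse them both ways. If leakage matters in your setup, the zero-phase estimates should converge while the causal ones stay nearly opposite.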